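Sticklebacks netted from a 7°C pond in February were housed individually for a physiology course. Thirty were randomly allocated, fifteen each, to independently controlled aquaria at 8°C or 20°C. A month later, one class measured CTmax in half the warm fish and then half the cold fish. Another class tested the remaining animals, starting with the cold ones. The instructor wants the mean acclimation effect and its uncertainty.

Each reading can be written as y = μ + Δx + e, where x is one for warm fish and zero for cold fish, and e is individual and measurement variation.

An extra term is needed when a fish measured cold retains tolerance from earlier warm acclimation or testing, as killifish can. Balancing sequences would only halve that bias. Here the sequences belong to the classes' timetables. Each stickleback came from cold water, received one treatment and had one trial, so the ordinary two-sample calculation holds.

1. The expected group means are μ and μ + Δ, so estimate Δ as the warm mean minus the cold mean.
2. Variances of independent means add, giving SE = √(s²warm/15 + s²cold/15). Keep the sample variances separate because the spreads may differ.
3. Report the difference ± t × SE, using the 95% critical value with Welch's degrees of freedom.
4. Plot readings by class, and include class as a blocking factor if the observers scored differently.

This estimates the population's average response after one month.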